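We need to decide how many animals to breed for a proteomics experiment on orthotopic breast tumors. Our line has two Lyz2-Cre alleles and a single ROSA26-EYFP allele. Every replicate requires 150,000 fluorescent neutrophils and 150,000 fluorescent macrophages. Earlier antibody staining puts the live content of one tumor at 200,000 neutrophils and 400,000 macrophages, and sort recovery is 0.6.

Borrowing a labeling rate of 0.7 from healthy spleen would suggest two mice per replicate, and could leave us with a third of the neutrophils required.

To see why, follow a cell into the tube. It must be among the N live targets, fluoresce with probability f, and be recovered with probability r. Yield is therefore Nfr, and collecting C cells takes C/(Nfr) mice, rounded up.

Fluorescing requires both recombination and a detectable signal. Either might fall short in tumors, though the cause is unknown. Thus f depends on location as well as cell type, even in Cre homozygotes. Reasonable starting values here are 0.2 for neutrophils and 0.5 for macrophages, monocytes and CD11b+ dendritic cells.

Neutrophils give 200,000 × 0.2 × 0.6 = 24,000 per mouse, requiring seven mice. Macrophages give 120,000, requiring two. We budget seven.

Because findings differ across laboratories, measure f in an endpoint pilot, as the EYFP-positive share of each antibody-defined population relative to a Cre-negative tumor control. Include matched blood and lung, where alveolar macrophages near f = 1 verify the reporter.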